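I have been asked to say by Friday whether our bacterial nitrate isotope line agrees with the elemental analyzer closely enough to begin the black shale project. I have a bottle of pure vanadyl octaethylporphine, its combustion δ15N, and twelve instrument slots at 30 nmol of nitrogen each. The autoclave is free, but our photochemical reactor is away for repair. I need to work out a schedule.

My verdict depends on complete conversion, since partial oxidation could fractionate the nitrogen. Waiting for the reactor seems natural, but poor yields from persulfate alone probably come from insufficient hydroxide. This compound converts almost fully, unirradiated, in 0.5 M NaOH containing 0.05 M potassium persulfate.

I will dry 7.5 nmol per vial and autoclave each, capped, with 1 mL for 55 minutes at 120°C. After confirming roughly 30 nmol of nitrate above the blank, I will look for agreement within 0.4‰. That validates only the standard, so shale extracts still get irradiated until paired splits show otherwise.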